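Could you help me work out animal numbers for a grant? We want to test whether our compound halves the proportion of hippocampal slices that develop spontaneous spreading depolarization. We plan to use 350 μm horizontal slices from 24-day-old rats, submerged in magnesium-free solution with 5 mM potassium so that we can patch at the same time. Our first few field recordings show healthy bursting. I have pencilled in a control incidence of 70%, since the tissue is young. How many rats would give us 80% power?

Change the preparation before calculating, because your control incidence is probably near zero. Submerged rat slices in this solution give seizure-like events (SLEs) about three times in four, but little or no spreading depolarization (SD), even when young and superfused on both sides. Your compound would have almost nothing to prevent.

1. Use mice, with flow above and below the slice. Expect SD in about 80% of slices, against about 20% with flow above only. If rats are essential, use a true interface chamber, which hinders patching, or change the question to SLEs or SD triggered by focal potassium. Each alternative needs its own baseline.

2. Run a pilot at 32°C and 5–7 mL/min. These expectations rest mainly on one laboratory's work, and your strain may differ.

3. Record DC potential and light transmission in CA3 for a full hour. First events take roughly 35 minutes, and an electrode in CA1 misses about half of SDs.

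4. Score both events in every slice. SLEs are burst trains above 1 Hz, with shifts near −0.7 mV and slight, almost simultaneous brightening. SD gives about −3 mV and roughly 15% brightening that travels at 3–4 mm/min. Set your cutoffs from the pilot.

5. Calculate slices per group for 80% power at a two-sided 5% level as n ≈ 7.84 × [p₁(1 − p₁) + p₂(1 − p₂)]/(p₁ − p₂)², where p₁ and p₂ are the control and treated incidences. Halving 0.8 needs about 20 slices per group, whereas halving 0.2 needs about 200. The chamber alone changes your budget tenfold.

6. Allow for clustering by multiplying n by 1 + (m − 1)ρ, where m is slices per animal and ρ is the within-animal correlation. Divide by m and round up to obtain animals per group, trying several plausible values of ρ.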